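A shared test condition gives an edge to whichever candidate works best near it.

Consider programs that assemble RNA sequencing reads into transcripts. Given lightly cleaned reads, Trinity does well, while SOAPdenovo-Trans can miss many genes that it recovers after stricter cleaning. Residual errors or adapters are probably responsible.

Or consider caspase-8, a protein-cutting enzyme. In near-neutral buffer it cuts gasdermin E weakly and is easily dismissed. Mild acidity, which stressed cells can develop, improves the cutting markedly, by a mechanism that remains unknown.

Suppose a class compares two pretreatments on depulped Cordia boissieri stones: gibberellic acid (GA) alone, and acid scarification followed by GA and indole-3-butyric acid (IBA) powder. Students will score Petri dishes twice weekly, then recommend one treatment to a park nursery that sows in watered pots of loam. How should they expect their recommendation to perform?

Again one condition judges candidates with different needs, so one may be undersold.

| Shared condition | Underrated candidate | Where it improves |
|---|---|---|
| Light cleaning | SOAPdenovo-Trans | Strict cleaning |
| Neutral buffer | Caspase-8 | Mild acidity |
| Closed dish | Combination | Draining soil |

The last row comes from limited experience with this species, with leaching and mold as possible explanations. Expect students to recommend GA alone, and the nursery to gain little from it.

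Since the dish loser can win in soil, test it there before rejecting it:

- Scarify in 95% sulfuric acid for 120 minutes, neutralize, wash and dry.
- Soak in 100 mg/L GA for 24 hours, dry, and add 3% IBA powder.
- Sow beside untreated, single-treatment and acid-plus-GA groups, water normally, and count seedlings for at least two months.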